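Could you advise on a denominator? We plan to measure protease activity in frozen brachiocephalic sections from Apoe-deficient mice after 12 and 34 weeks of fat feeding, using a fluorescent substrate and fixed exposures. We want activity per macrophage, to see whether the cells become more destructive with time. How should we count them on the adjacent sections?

Your denominator must capture the same population in two different states, and a narrow detector drops variants it doesn't recognise. In sheep serology, antibodies to a swine fever relative can be largely overlooked when only one reference genotype is used, possibly because viral surface features vary.

The common Mac-2 stain would be your single reference. It would undercount late macrophages, inflating activity per cell even if nothing had changed.

Mac-2 (galectin-3) marks only some plaque macrophages, and their share shifts, rising with statins and falling to a minority in advanced lesions. Count with CD68 instead, covering the whole plaque in three to five sections per mouse, with nuclei counterstained. Co-stain for Mac-2, but report its positive fraction separately, and divide activity by the CD68 count.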